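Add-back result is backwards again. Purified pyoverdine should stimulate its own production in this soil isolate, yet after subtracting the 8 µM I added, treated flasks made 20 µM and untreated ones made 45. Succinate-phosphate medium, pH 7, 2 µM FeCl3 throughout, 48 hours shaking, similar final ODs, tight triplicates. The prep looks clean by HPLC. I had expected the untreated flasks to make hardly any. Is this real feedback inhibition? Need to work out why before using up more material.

Probably not. More likely, your ferric chloride precipitates in the phosphate, starving the untreated cells. Added pyoverdine makes that iron available earlier, so Fur represses synthesis and masks any positive signaling. Fresh ferrous sulfate can keep untreated cultures repressed for 48 hours without a chelator, letting stimulation show.

1. Without spending pyoverdine, check this in your isolate by comparing your usual iron with 2 µM FeSO4, dissolved and filtered just before use. Look for good growth with almost no pyoverdine. Otherwise, titrate toward 20 µM and take the lowest repressing dose.
2. Check your prep's spectrum for a shoulder around 450 to 470 nm, since bound iron can escape an HPLC purity check.
3. Repeat the add-back in 1 mL cultures with each salt, adding pyoverdine first so it binds iron before precipitation. If it stimulates, net production should exceed the ferrous control, even while below the ferric one.

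If it still looks inhibitory, measure pvdA transcript one to two hours after an add-back without iron. Repression there, with an iron-free prep, would make feedback inhibition worth pursuing.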